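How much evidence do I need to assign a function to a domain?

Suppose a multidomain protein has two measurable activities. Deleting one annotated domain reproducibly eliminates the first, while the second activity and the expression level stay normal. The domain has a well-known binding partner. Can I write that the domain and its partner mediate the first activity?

You can write only that the mutant lacks that activity. A big internal deletion can incapacitate a nearby element or mislocalize the protein, and all your controls could still pass. How often this happens is unclear, so check your own case.

Build two series. In one, trim inward from either terminus to find the smallest active fragment. In the other, make a gapless run of deletions, each 10 to 25 residues, through the domain and both flanks. Compare them using (mutant − empty vector)/(wild type − empty vector), with controls run alongside.

An inactivating deletion inside the domain supports your assignment. If the only such deletion is in a flank, and that flank works in a fragment without the domain, move the assignment there.

Even a small deletion changes length as well as sequence, which matters particularly in linkers. Substitute scrambled or unrelated stretches of matching length and measure each activity separately. An activity that tolerates substitution probably needs only the spacing. Then look for partners whose binding sites match.

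For a compact fold, use surface substitutions instead, since any deletion may wreck it.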